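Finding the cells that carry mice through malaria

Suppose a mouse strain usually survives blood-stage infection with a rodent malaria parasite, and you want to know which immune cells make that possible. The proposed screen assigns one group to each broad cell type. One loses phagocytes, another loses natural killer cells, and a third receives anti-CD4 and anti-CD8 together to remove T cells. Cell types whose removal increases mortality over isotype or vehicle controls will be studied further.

The detail to notice is that two subsets share one group, with death as the only outcome. This assumes that removing both must do at least as much harm as removing one. That assumption can fail. In mice lacking the type I interferon receptor with a usually survivable Crimean-Congo hemorrhagic fever virus infection, most animals die after either CD4 or CD8 depletion, yet survival is better when both are depleted. Results vary among laboratories and infections, so for malaria this is a reason to check.

Run isotype, anti-CD4, anti-CD8 and combined groups together, matched for sex, cohort and total antibody dose. Confirm selective depletion in the spleen. Record survival, weigh daily and follow parasitemia through the period when controls clear it, remembering that late values describe only survivors.

If a single depletion gives worse survival than the combination, repeat the experiment and judge each subset against isotype. Otherwise, use the single groups to see whether one subset dominates or each covers for the other. Slower weight recovery or clearance is enough to keep T cells under study. For this screen, add the two single-depletion groups before ordering mice.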